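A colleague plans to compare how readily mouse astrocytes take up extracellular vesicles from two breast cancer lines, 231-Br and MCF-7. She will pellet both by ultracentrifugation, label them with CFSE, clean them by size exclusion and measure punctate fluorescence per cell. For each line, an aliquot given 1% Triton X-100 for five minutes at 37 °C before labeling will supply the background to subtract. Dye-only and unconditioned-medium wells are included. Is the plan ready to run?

The subtraction could erase her signal. After this treatment, 231-Br preparations still give vesicle-like puncta with no clear dimming, even when dye-only and medium controls are low, and MCF-7 might do likewise. For each line, she should compare identically processed mock and Triton halves by particle counting, fluorescence and electron microscopy, then dose equal volumes beside dye-only wells. If signal remains, longer treatment with more detergent per particle may help, but needs the same check. She should subtract only a sample that reaches the dye-only level, and otherwise compare the lines as "cell-associated CFSE-labeled material."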